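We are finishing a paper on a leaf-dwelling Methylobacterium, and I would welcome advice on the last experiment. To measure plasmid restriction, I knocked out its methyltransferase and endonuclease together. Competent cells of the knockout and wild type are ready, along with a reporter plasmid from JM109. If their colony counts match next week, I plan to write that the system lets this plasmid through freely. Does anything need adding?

Reading matching counts as free entry could miss strong restriction. Without the methyltransferase, a normally repressed nuclease may take over by attacking methylated plasmid. This is sparsely documented, so test it directly.

Most importantly, add a strain with only the endonuclease disabled. Its yield per microgram of unprotected reporter, divided by wild-type yield, measures restriction.

Next, challenge your double knockout with reporter from itself, JM109 and wild type. Repeat using cells grown with the methyltransferase resupplied or with empty vector. If methylated reporter fares badly until the methyltransferase returns, another barrier probably took over.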